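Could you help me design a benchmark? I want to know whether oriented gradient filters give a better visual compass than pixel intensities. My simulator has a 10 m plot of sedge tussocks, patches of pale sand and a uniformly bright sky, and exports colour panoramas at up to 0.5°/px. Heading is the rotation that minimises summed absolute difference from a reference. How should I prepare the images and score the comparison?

Your filters respond only to change, so besides describing texture they silence anything flat, however intense. When a method has a side effect like that, the control needs it too. Otherwise an improvement can't be assigned to the part you designed.

The flat, intense thing in your scenes is the sky. Left in the pixel images, its contrast with the sedges probably swamps the sum and ties the match to the nearest tussocks, the least stable landmarks. Your filters could appear far superior while offering nothing beyond sky removal.

Plain greyscale is therefore too weak an opponent. Merely zeroing a bright sky can take pixels from about the worst encoding to the equal of edges, and past wavelets, at 1°/px. That ranking has narrow support, so measure it in your own habitat.

Convert to greyscale and set the sky to zero in both reference and current views, leaving everything else alone. Use the renderer's mask, since a threshold could catch your sand. Zero isn't an optimised value, so verify that it reduces sky-to-terrain contrast. Run filters, adjusted pixels and raw pixels at 0.5, 1, 2 and 4°/px, and find the sideways displacement at which 10% of locations miss by more than 22.5°. Claim an advantage over intensities only where your filters beat the adjusted pixels.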